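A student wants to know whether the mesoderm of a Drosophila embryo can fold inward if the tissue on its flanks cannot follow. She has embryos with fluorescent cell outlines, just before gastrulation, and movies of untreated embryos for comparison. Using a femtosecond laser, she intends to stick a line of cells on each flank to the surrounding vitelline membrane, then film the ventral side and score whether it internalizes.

**1. Where should she focus, and why?**

She should focus at the interface between epithelium and vitelline membrane, because an anchor made there holds throughout mesoderm invagination. The apical cytoplasm is a tempting target, but a focus only 2–5 μm below the tissue surface gives an anchor that resists, then detaches and lets more normal movement resume. The laser presumably fuses tissue to membrane, so a deeper spot bonds them less firmly. This rule comes from practical experience, without measured failure rates or holding times.

**2. How does she make the lines?**

She fills the back aperture of a 1.1 NA water objective with a 1,030 nm, 50 MHz femtosecond beam, using about 200 mW at that aperture and 40 ms exposures. Other optics need recalibration. On each side she builds a ventrolateral or mid-lateral row parallel to the anterior–posterior axis, refocusing as she goes to stay on the curved interface. A 150 μm row takes about 12–20 seconds. She avoids positions within roughly 45° of the dorsal midline, which generally permit internalization.

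**3. When can she trust the outcome?**

She can trust it after following the treated cells through all of invagination on kymographs crossing each row. Early stillness proves little, since lateral ectoderm only starts its roughly 35 μm ventral shift about six minutes after ventral cells have lost 20% of their apical area.

Resumed ventral movement marks release. She checks both sides of every embryo, because tissue can also tear free, and one loose side can permit delayed invagination that makes lateral movement seem unnecessary. She treats a row as stationary only until release, then drops the constraint or ends the analysis. If rows let go, she corrects focal depth first. With both intact, she should expect apical constriction without internalization between them.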